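A fungal nucleus can glow green while the protein tagged to light it up is being destroyed. The fluorescent tag resists digestion and probably stays in the nucleus, so images exaggerate how long the protein lasts. Any reporter tougher than its carrier can give this false impression of survival.

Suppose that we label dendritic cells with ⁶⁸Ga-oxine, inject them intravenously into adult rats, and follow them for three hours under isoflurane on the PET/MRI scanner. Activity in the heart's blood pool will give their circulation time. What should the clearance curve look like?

The cell corresponds to the protein, and gallium to the surviving tag. Metal from dying cells can remain in plasma, so suspect a curve that falls too slowly and overstates circulation time. Unlike the nuclear tag, this label is accessible to a drug that gets it excreted, whereas controls would only reveal it. The drug must suit the metal: in mice, deferoxamine works best for ⁸⁹Zr and deferiprone for ⁶⁸Ga.

1. Confirm that live cells retain gallium equally in deferiprone and buffer.
2. Pilot the mouse dose, 26 mg/kg by gavage, 30 minutes before the cells. Keep an untreated group.
3. Compare both blood curves with donor-specific qPCR. Treatment should bring the ratio of areas under the activity and qPCR curves closer to one.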